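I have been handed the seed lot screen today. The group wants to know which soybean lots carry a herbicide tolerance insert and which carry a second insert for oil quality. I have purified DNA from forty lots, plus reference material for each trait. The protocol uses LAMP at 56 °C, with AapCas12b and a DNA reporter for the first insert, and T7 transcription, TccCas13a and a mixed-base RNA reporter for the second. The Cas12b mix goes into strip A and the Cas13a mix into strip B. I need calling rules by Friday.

Can I take each signal to mean its own insert? The case that would worry me is the two enzymes sharing a tube. Once activated, AapCas12b can cut mixed-base RNA as well as DNA, although it spares poly(U), so the first insert could masquerade as the second. Labs differ on whether this happens in combined assays, and anyone pooling the mixes should check by adding only the Cas12b target and watching the RNA channel.

My mixes are in different strips, though. Cas12b never touches the RNA reporter, so I have no reason to change either the enzymes or the reporters.

I will run the protocol as written, with the matching positive reference, conventional soybean DNA and a no-template control for each mix. I will subtract each assay's own background and set its cutoff above the spread of its negatives. Provided the controls behave, a signal in strip A means the herbicide tolerance insert, a signal in strip B means the oil quality insert, and signals in both mean the lot contains both.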